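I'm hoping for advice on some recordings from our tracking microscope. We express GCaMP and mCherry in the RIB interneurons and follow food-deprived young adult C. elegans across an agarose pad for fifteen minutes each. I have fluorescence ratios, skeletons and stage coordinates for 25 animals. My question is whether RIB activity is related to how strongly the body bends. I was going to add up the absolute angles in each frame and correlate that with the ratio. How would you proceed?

Your sum blends the regular crawling wave with turning bends. These tend to trade off, so RIB could accompany a substantial change while the sum barely moves. Keeping the signs or testing phase may not help, because an amplitude change need not prefer a side or a point in the cycle. Steps 3 and 5 below matter most.

1. Convert every skeleton into a vector θ of about 24 signed inter-segment angles.
2. Pool wild-type frames, covering both straight travel and turns, and perform principal component analysis. Reuse the resulting eigenworms throughout.
3. Build the undulation from the first two, u = (θ·e₁)e₁ + (θ·e₂)e₂, and assign the entire residual, r = θ − u, to turning. Calculate U = Σ|uᵢ| and T = Σ|rᵢ|. Calculate your original sum directly, as U + T will not generally reproduce it.
4. Select forward crawling. Look at backing and pausing separately, since their calcium signals could swamp the effect.
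5. Align U, T and the sum to calcium peaks and average within each worm. Try windows of one to two seconds, then adjust for the length of your transients. Do this even if your correlations are near zero.
6. Verify the split. Four components should capture about 85% of the variance or more. Plotted over time and body position, u should show waves that quicken with crawling speed, and T should climb on curved paths. Watch the video wherever T is large, because faulty skeletons inflate it.
7. Check agreement among animals, then repeat with time-shifted ratios and with mCherry alone. Neural support for this approach comes from just one interneuron, so these controls matter.

If U and T diverge, report a single shift in bending style, since the two are already inversely related. That will not distinguish motor command from sensory feedback. If both stay level, you have no evidence of cancellation.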